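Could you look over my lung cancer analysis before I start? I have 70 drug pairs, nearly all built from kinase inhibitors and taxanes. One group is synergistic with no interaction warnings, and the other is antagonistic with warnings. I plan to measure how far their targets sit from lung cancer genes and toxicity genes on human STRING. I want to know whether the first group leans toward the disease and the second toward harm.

Your unflagged pairs are also your synergistic ones. With these drugs, such pairs usually sit closer to both gene lists, so nearness won't mark warnings.

Instead, run a random walk from each pair's pooled targets (restart 0.5), keep non-target genes above the ranked curve's elbow, and compare preranked enrichment scores. Expect disease sets to favour the synergistic group and general and liver toxicity the flagged group, with heart and nerve sets still reversed.

Then test held-out pairs matched for synergy and class. If flagged pairs still score higher on toxicity, pursue that as a safety lead. If they don't, report only a group difference.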